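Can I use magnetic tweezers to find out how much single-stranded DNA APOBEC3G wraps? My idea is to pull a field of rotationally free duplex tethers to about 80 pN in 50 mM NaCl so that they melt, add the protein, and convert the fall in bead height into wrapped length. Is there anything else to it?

Get rid of the second strand first. In optical tweezers at that force and salt, APOBEC3G shortens melted duplex, with its complement still attached, around ten times more than a true single strand. That figure comes from optical traps, but your tethers carry the same risk.

Start by digesting the complement at 50 pN using the exonuclease activity of T7 DNA polymerase, and check that each tether stretches like single-stranded DNA. Restore your buffer and 80 pN, record the height, and add 50 nM protein. Estimate wrapping only from beads on digested tethers.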